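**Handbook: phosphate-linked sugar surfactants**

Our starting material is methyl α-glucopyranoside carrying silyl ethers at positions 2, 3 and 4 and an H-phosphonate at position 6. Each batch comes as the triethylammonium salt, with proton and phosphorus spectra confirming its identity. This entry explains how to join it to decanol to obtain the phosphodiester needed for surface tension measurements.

The usual solvent, pyridine, has one flaw with reactive sugars: it can displace activated anomeric phosphorus groups, forming glycosyl pyridinium salts. Those cases need 2,6-lutidine throughout. Our phosphorus occupies position 6, so pyridine is suitable.

1. Dry the salt by evaporation from pyridine, because moisture destroys the activator.
2. Couple with decanol (1.5 equivalents) and pivaloyl chloride (3 equivalents) in pyridine for ten minutes to form the linkage.
3. Add iodine (2 equivalents) in 98:2 pyridine/water to oxidise the phosphorus.
4. After twenty minutes, remove excess iodine with thiosulfate, then extract and chromatograph.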